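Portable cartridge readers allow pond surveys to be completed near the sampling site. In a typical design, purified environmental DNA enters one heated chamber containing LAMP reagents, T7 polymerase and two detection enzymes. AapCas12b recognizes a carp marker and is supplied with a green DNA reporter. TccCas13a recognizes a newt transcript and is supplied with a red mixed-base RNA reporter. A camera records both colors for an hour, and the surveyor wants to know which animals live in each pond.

Each color appears when a nuclease cuts a reporter and frees its dye from a quencher. The camera cannot tell which nuclease made the cut. Activated AapCas12b can cleave many RNA reporters, so in a common chamber, just as in a tube, carp alone may produce red light and a false newt record.

Such interference is not universal and must be checked in the cartridge itself. Load abundant carp target without newt target, and compare the red trace with that of a no-target cartridge. The blank alone is insufficient because it never activates Cas12b. If the traces match, retain the design.

If red rises, use poly(T) DNA for AapCas12b and detect newts with HheCas13a and poly(U), an RNA that AapCas12b spares. First screen primers and guides for a usable single-chamber signal, which HheCas13a does not always deliver. TccCas13a can then serve only as an internal control, with carp detection also counting as proof of a valid sample. Finally, test neither target, each alone and both, and separately validate scarce newt DNA against abundant carp DNA.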